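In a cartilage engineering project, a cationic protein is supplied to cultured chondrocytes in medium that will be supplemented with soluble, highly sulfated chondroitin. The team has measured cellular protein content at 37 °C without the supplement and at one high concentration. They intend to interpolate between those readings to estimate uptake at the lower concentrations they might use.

Measure a full dose series, because the curve between those points may contain a peak.

To see why, let P be protein concentration in µM, M the chain mass in kDa, and D the dose in µg/mL. Each chain binds n proteins, measured by calorimetry or approximated as its charge magnitude divided by the protein's. Sites then total nD/M and match the protein at D* = PM/n.

Below D*, protein is in surplus, and long chains can collect it into aggregates. Cells appear to endocytose these efficiently, so uptake can exceed baseline severalfold. Well above D*, spare chains compete with the cell surface and uptake falls. Interpolation captures only this second effect. Hence sample below, around and above D*, extending to at least 3D*.

This accounting cannot fix the direction at low doses. Evidence is sparse, and even with heparin some laboratories find inhibition there.

If aggregate endocytosis causes a peak, three predictions follow. Unfiltered mixtures will contain particles detectable by light scattering, short nonaggregating chains will give no peak, and at 4 °C the same dose will lower uptake relative to cold protein alone.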